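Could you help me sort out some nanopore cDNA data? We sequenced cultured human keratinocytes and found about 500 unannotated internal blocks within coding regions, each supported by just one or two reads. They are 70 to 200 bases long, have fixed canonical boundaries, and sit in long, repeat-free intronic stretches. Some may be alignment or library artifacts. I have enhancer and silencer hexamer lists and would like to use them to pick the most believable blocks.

True exons generally have more enhancers and fewer silencers than the introns beside them, whichever instrument found them. Most false ones match their surroundings, which counts within a block cannot reveal.

Go back to the genome, since your spliced reads lack the flanks, and extract 100 intronic bases on either side of each block. Leaving out splice signals, find the proportion of bases that motifs cover in the block and in its combined flanks. Subtract flank coverage from block coverage and divide by the larger. Do this for each list, then pursue blocks that are enhancer-positive and silencer-negative.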